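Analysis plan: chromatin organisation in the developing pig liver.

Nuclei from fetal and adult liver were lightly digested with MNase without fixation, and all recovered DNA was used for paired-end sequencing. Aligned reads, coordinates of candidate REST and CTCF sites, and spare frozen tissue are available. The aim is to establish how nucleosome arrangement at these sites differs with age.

In such digests, sites occupied by REST or CTCF can yield fragments of about 122–137 bp, with a tail reaching nucleosome core length. A standard 130–200 bp selection could therefore report bound factor as a nucleosome. Because many true nucleosomes keep some linker, we will map the flanks from longer fragments, treating each factor separately.

1. We will provisionally assign 162–188 bp to flanking nucleosomes and 122–137 bp to the central signal. The 138–161 bp class will be excluded from flanking profiles, although it includes 147 bp. This separation matters most and justifies the lost depth.

2. At the age with stronger binding, we will plot fragment length against midpoint offset from the motif. The nucleosome minimum will sit above the lengths where the central cluster fades, while preserving the flanks. The starting limits come from one protocol and cell line, and other laboratories' findings are mixed, so liver needs this check. A whole-genome histogram would swamp these sites.

3. We will apply the same limits to similarly digested samples. Midpoints in each class will be counted in 10 bp bins, smoothed over three bins and divided by the mean of the plotted region. The profiles will describe positioning rather than absolute occupancy.

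4. We will confirm that short fragments peak at bound motifs and long fragments form arrays around a gap. The gap will not be called nucleosome-free, since our cutoff could conceal fragile nucleosomes.

5. Sites will be clustered by central signal at the more strongly bound age. Both classes will be plotted for those same clusters at both ages to expose subsets hidden by averaging.

6. Before naming the central particle or reporting factor loss, we will perform factor ChIP at each age and H3 ChIP after light and heavier digestion. Central H3 that declines with digestion would suggest fragile nucleosomes, a particular possibility at CTCF sites. Arrays alone will not establish binding.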